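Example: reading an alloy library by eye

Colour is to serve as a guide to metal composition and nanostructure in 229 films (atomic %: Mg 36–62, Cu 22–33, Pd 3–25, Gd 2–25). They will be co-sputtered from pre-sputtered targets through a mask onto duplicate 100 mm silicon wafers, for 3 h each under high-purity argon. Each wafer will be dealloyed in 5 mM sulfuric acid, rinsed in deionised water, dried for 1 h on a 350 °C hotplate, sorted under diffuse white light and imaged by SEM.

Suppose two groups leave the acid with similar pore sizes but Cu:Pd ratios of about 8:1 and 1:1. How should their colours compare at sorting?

Dilute sulfuric acid dissolves magnesium and gadolinium, leaving a porous network of copper and palladium. While that network remains metallic, its colour depends on both composition and pore structure. With similar pores, the 8:1 films should look more reddish brown and the 1:1 films greyer.

Sorting, however, follows an hour at 350 °C on a hotplate, with no protective atmosphere specified. In air, copper grows roughly hundreds of nanometres of oxide or more under those conditions, whereas dealloyed ligaments are typically only tens of nanometres thick. The copper-rich network should oxidise essentially throughout, largely to black CuO. Palladium may slow the attack, but copper will also oxidise out of the 1:1 alloy, and both structures can swell or coarsen.

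Both groups should therefore look dark, from brown or grey to black, with the expected copper-versus-grey contrast largely lost. Any remaining tint will depend on oxide and altered structure, making it an unreliable guide to the dealloyed metal. Dry the wafers at room temperature under nitrogen or vacuum instead, and sort them promptly.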